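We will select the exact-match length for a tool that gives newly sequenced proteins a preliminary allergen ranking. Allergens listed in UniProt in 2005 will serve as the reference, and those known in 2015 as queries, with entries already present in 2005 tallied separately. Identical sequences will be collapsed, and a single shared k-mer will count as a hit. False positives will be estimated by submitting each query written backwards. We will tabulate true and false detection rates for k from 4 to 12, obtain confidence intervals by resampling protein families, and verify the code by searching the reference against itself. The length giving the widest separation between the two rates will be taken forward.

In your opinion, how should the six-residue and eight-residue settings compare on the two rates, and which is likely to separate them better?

Let's start with chance matches. Two residues agree about 6% of the time, so six in a row match with probability around 5 × 10^-8. If we assume roughly 100,000 distinct reference words and a 250-residue query, we expect about one accidental hit per protein. Two more residues cut that nearly 300-fold. Meanwhile, real homologues often retain eight-residue stretches, so true detection falls much more gently.

Could reversal mislead us? It preserves length, composition and simple repeats, which drive chance matching, but destroys homology. Real non-allergens related to allergens will therefore hit more often than our decoys, making the eight-residue rate optimistic. To overturn the ranking, though, a large share of ordinary proteins, roughly a third or more, would need such matches. That is unlikely against a small reference covering limited families.

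So we expect six residues to detect more of the newly added allergens, roughly 85–95%, while also flagging perhaps 50–80% of reversed queries. Eight residues should detect roughly 55–80%, with false hits of a few percent or less. Entries already present in 2005 will match at both lengths. Eight should separate the rates clearly better.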